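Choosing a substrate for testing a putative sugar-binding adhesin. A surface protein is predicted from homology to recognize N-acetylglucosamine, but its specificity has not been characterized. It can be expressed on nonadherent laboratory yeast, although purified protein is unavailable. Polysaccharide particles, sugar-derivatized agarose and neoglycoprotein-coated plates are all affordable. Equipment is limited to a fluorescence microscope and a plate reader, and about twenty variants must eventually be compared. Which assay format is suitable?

Use a whole-cell adhesion assay on GlcNAc-BSA-coated plates. It needs no purified protein, presents a defined sugar with closely matched controls, and handles twenty variants in replicate.

Coat black, clear-bottomed, high-binding wells overnight at 10 µg/mL and block with 1% BSA. Add about a million fluorescent yeast in 100 µL of TBS with 1 to 2 mM calcium, allow an hour to bind, and wash gently three times. Read fluorescence before and after washing to obtain the fraction retained. Label with cytoplasmic GFP or a similar internal marker, since calcofluor and wheat germ agglutinin could interfere.

Include empty-vector yeast, plain BSA, mannose-BSA and galactose-BSA, and compete with 100 mM GlcNAc against an unrelated sugar. Confirm coating with wheat germ agglutinin in separate wells. Compare variants at a coating density giving about half-maximal parental binding, and measure surface expression through an epitope tag so that poor display isn't mistaken for poor binding. Check for clumping under the microscope, because the adhesin may bind chitin in neighbouring bud scars.

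Test the parent on chitin particles as well, since some GlcNAc-binding proteins need several linked residues. Compare untreated particles with some partially digested with chitinase and washed, because an adhesin that binds only non-reducing GlcNAc may find too few accessible chain ends on untreated chitin to hold the cells. If only chitin works, compare variants by depletion of cells from suspension after the particles settle. GlcNAc-agarose gives a good visual confirmation, but is slower to quantify.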